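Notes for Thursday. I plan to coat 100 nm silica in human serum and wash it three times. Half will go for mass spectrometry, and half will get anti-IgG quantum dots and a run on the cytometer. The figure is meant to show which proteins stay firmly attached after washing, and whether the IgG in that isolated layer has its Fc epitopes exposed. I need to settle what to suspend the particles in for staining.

My default is buffer, so let me check that it suits the claim. It goes wrong when someone takes the result as a measure of binding in serum. For corona IgG on silica of this size, half-strength human serum leaves only about a twentieth to a fifth of the buffer signal, even after free IgG is depleted. If my figure were about what a probe can reach in blood, I would have to label in both media.

But I am describing the firmly attached layer after washing, the same material that goes into the mass spectrometer. Washing and labelling in buffer measures exactly what that layer exposes. A serum arm would answer a question this figure doesn't ask.

I'll start at 1 mg/mL silica, check that side scatter clears background, and set the threshold to exclude free dots. Every tube needs the same concentration, as each event adds up many particles. Then I'll titrate the probe for an hour at 37 °C with agitation and read against probe-only blanks. I'm staining in buffer and reporting the plateau as Fc exposure on the washed corona.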